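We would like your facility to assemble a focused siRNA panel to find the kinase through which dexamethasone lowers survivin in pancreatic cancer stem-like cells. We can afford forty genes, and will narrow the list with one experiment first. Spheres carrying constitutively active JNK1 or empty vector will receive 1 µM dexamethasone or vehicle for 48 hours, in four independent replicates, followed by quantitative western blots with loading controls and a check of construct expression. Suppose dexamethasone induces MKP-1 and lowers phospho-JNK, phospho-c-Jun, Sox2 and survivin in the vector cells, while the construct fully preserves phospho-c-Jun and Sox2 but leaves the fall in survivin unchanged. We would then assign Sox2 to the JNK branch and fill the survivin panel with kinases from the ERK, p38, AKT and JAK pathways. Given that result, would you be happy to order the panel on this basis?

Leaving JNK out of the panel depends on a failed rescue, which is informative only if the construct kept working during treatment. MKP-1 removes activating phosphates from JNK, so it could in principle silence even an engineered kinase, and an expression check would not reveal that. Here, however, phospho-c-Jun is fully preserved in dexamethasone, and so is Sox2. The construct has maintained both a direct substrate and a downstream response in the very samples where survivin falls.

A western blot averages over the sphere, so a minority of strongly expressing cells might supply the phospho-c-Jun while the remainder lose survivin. Full preservation of Sox2 makes that unlikely. Yet even if every cell carried the construct, would it replace everything that MKP-1 had switched off? The phosphatase also inactivates JNK2, and JNK3 where present, while the construct supplies only JNK1. Because the isoforms share c-Jun as a substrate, JNK1 alone could keep that band at full strength while its relatives stayed inhibited. Their other outputs need not be shared, so if Sox2 followed JNK1 and survivin followed JNK2, every blot would look exactly as described.

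The result therefore shows only that JNK1 is insufficient to protect survivin. ERK, p38, AKT and JAK remain reasonable candidates, but a panel confined to them could omit the responsible kinase while still returning hits that lower survivin by slowing division.

The panel should be ordered only after three of its forty places have gone to separate siRNAs against JNK1, JNK2 and JNK3, with each checked for sparing the other two. Sox2 and survivin should be read side by side, with and without dexamethasone. An isoform whose loss lowers survivin and leaves the drug little further effect would become the leading candidate.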